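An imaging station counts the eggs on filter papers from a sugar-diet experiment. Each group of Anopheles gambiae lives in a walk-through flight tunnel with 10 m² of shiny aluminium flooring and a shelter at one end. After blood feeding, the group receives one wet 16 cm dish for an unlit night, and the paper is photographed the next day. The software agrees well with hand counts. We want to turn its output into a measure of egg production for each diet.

Let D be the eggs on the dish and F those on the floor. Production is D + F, but the camera sees only D. The capture fraction is therefore c = D / (D + F), and the image count approximates production only when c is near one.

Nothing here ensures that. The dish covers 0.02 m², or 0.2% of the floor, and in darkness females often lay on reflective metal, probably because it looks like water. A low c then passes for a poor diet, however accurate the software.

To raise c, make the dish easy to find while females are laying. Place it near the shelter and direct a dim lamp at it through all the dark hours. Lighting the whole tunnel faintly would not distinguish it.

The mechanism is untested and no brightness is established, so measure c. Clean and mark floor patches beforehand, then estimate F as patch eggs multiplied by floor area divided by total patch area. Alternate lamp settings, including off, across comparable collections. Use the dimmest setting that gives a high c for every diet.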